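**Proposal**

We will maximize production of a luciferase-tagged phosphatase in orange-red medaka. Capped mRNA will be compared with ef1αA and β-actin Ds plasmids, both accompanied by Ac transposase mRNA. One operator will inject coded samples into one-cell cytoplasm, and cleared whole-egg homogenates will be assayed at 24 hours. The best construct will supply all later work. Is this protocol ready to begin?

**Review**

The design passes three different candidates through one conventional step. Uniform handling looks impartial, but penalizes anything whose best conditions lie elsewhere. In cell fusion assays, a truncated receptor restored by a peptide performs poorly on the normal receptor's timetable, and far better after a preincubation of its own.

Your conventional step is cytoplasmic delivery. It is the better route for expression within the embryo, but your homogenates also capture protein made outside it. You are likely to find the constructs about equal and settle for roughly a third of the possible yield.

With luciferase in medaka, moving to the yolk raises ef1αA activity about 3.5-fold, whereas neither alternative benefits much. The evidence covers one reporter and strain, so please test each construct at both sites before committing. For the likely winner, put 2–4 nL of 10 ng/µL ef1αA plasmid with 100 ng/µL Ac mRNA into the yolk. Allow 25% extra eggs for lower survival, incubate at 28°C, and compare phosphatase activity at 24 hours.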